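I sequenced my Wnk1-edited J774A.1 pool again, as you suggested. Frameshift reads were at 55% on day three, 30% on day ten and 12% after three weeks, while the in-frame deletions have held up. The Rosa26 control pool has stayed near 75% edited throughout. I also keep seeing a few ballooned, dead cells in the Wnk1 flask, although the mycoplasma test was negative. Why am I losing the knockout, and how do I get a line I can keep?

Your Wnk1-null cells are probably dying by pyroptosis. Losing frameshifts while in-frame alleles and Rosa26 edits persist shows selection against nulls, and J774A.1 has an intact NLRP3 inflammasome, which WNK1 restrains by limiting chloride and potassium loss. The ballooning fits, although many dying cells look like that.

If you don't need the inflammasome, knock out ASC, NLRP3 or caspase-1 first, or obtain macrophages lacking one. Confirm that LPS plus nigericin releases no IL-1β, then edit Wnk1. The mechanism is unproven, so check that frameshifts now persist before screening 30 to 40 clones. Use controls from the same parent. Cloning your current line early and keeping slow colonies is unlikely to help.

If you need the inflammasome, make the loss conditional:

1. Expand immortalized Wnk1-floxed CreERT2 macrophages, add 4-hydroxytamoxifen for 48 hours and assay promptly.
2. In J774A.1, express guide-resistant WNK1 with an FKBP12(F36V) degron, then knock out the endogenous gene and clone. Try 100 to 500 nM dTAG-13 and blot over 2 to 24 hours. The cDNA is large, so use piggyBac.
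3. Doxycycline-inducible CRISPRi is easier to build, but depletion takes days and is incomplete. Use tetracycline-free serum.
4. Otherwise, edit fresh pools and assay on days three to five, confirming protein loss each time.

Before building anything, try a second guide in the kinase domain and sequence on days three and ten. The same decline makes an off-target effect very unlikely, and in-frame alleles may now drop too.

Whichever route you take, check WNK1 protein and sorbitol-induced SPAK/OSR1 phosphorylation, and freeze early passages.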